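Merging components that respond differently can erase a strong effect in one of them.

Consider an enzyme that repeatedly moves into a contracting patch of a fruit fly cell. Brightness averaged across the cell's base hardly changes, since gains in the patch are offset elsewhere. Measuring the patch alone exposes the rhythm.

Consider also worms whose diet changes mortality mainly in early adulthood. A survival test that weights all deaths equally can miss this, whereas one emphasising early deaths is better placed to find it. Both remedies focus on the responsive part.

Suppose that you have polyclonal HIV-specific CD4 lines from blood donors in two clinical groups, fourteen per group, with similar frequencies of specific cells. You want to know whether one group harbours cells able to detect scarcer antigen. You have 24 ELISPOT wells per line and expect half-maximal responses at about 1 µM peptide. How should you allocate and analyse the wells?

These wells also merge unlike components.

| Case | Part of interest | Masked by | Misleading summary |
|---|---|---|---|
| Fly | Patch | Surroundings | Cell mean |
| Worm | Early deaths | Later deaths | Unweighted test |
| T cells | Sensitive clones | Ordinary clones | Midpoint (EC50) |

Comparing midpoints could therefore make different groups seem equal. The sensitive clones have no separate place or time at which to be measured, so isolate them by concentration.

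Remember that the majority determines EC50, and that a high-avidity minority shows as a low-dose tail. Run ten duplicate doses from 10 µM down to 10 pM, few of them on the plateau, plus four no-peptide wells, starting near 30,000 cells per well. Record the lowest dose giving at least twice background, and compare these endpoints by Mann–Whitney test. Finally, exclude response size as the explanation by checking that the tail is still there when counts are plotted as percentages of each line's maximum.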